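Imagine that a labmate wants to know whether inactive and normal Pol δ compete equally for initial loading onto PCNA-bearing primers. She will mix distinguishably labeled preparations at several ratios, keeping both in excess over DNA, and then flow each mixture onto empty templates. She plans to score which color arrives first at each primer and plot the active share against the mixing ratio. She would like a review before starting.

The usual analysis reads a falling active share as competition by the dead enzyme. That reasoning has a flaw when reduced synthesis is taken to show that a working polymerase was pushed off a pre-assembled fork, since dead enzyme may only have filled a vacancy. Here the two enzymes are mixed before either meets DNA, and only first arrivals count. There is no resident to displace, so her analysis is appropriate.

She should calculate f, the number of primers first occupied by active enzyme divided by the number first occupied by either form. With active concentration A and dead concentration D, she can fit

f = A/(A + rD),

where r is the dead enzyme's loading rate constant divided by that of the active enzyme. A value near one means that they load equally well. A larger value favors the dead form, and a smaller one favors the active form.

She should run the mixtures as planned and report r, with its confidence interval, as their relative efficiency of initial loading.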